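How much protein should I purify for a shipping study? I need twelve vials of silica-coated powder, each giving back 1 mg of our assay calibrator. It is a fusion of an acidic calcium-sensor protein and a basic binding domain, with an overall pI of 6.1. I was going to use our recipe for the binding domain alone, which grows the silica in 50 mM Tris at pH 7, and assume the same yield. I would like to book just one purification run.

Try the coating in 50 mM glycine at pH 7.4, without Tris or additives, and size your purification from that measured recovery. At an overall pI of 6.1, Tris could give essentially no filterable powder however much you purify. Such proteins probably attract anionic silica poorly, and a basic domain is no guarantee. Glycine can give nearly complete capture, although the evidence is limited and pI is only a guide.

1. Compare glycine, your Tris buffer, and Tris with 20 mM calcium chloride, using 1 mL at 1 mg/mL plus protein-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50. Keep checking the pH, since glycine hardly buffers here.
2. Wait an hour, centrifuge at 14,500 × g, wash with water and assay both liquids. Capture equals 1 − (protein mass in supernatant and wash)/(input mass). Do not judge by eye. Magnesium in particular can give convincing precipitate while most protein stays dissolved.
3. Make a larger batch in the winning buffer. Collect it on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. Good capture should give around 2.5–3.5 mg of powder per milligram of protein.
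4. For each milligram of powder, add 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. This requires hydrofluoric acid precautions. Leave for one hour, exchange the buffer, and divide recovered protein by the corresponding input.
5. Before shipping, heat powder and untreated solution, for example at 37 °C for seven days and 95 °C for 2.5 hours. Compare both with unstressed calibrator by SDS-PAGE, circular dichroism, light scattering and your functional assay.

You need 12 mg divided by the recovery fraction from step 4, plus material for trials and controls. Provisionally allow 0.27 mg of protein per milligram of powder, which means about 3.7 mg of powder per vial, or 45 mg altogether. That suggests 13–18 mg of starting protein for the vials, but only once high capture is confirmed.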